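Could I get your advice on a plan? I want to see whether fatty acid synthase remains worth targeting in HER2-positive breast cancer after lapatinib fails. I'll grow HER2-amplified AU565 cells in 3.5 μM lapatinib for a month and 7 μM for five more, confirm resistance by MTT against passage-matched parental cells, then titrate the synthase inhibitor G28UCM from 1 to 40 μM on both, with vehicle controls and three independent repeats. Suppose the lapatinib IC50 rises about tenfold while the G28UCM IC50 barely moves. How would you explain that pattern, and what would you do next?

Lapatinib blocks the HER2 and EGFR kinases, whereas G28UCM targets lipid synthesis. Cells can escape the first through bypass receptors or restored PI3K/AKT/mTOR signalling while still needing fatty acids to build membranes.

Could six months of selection instead have enriched cells without HER2 amplification? They would have to take over much of the culture to undermine your model. AU565 is strongly amplified, and lapatinib resistance usually arises with amplification retained, so that is unlikely. A more relevant limit is that off-target toxicity at micromolar G28UCM concentrations could also give matching IC50s. That would affect attribution to the synthase, although the compound would still be active.

I would read your pattern as a lack of cross-resistance: the cells have escaped lapatinib but probably remain dependent on fatty acid synthase, so it is still worth pursuing. It doesn't show increased dependence. Next, check that G28UCM suppresses labelled acetate incorporation into lipids near its IC50, and that synthase knockdown impairs both lines. Blot for the synthase and total and phosphorylated HER2, AKT and ERK to explore the escape route, confirm killing with an apoptosis or clonogenic assay, and then move to lapatinib combinations and a second resistant model.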